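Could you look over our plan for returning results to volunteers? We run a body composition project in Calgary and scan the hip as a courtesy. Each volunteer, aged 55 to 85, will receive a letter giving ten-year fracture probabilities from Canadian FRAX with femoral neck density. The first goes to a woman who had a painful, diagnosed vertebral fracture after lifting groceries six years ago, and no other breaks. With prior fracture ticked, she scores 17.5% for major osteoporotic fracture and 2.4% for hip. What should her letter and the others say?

Her letter should give about 23% for major fracture, which is 17.5% × 1.3, and 2.4% for hip. That puts her above the usual 20% threshold and is worth raising with her doctor. The tick box cannot tell FRAX that her fracture was vertebral, and that history leaves extra risk which bone density does not fully capture.

For the other letters, proceed as follows.

1. Confirm that every fracture preceded the scan by over two years. Newer ones need separate handling for recency.
2. Tally diagnosed low-trauma fractures outside the skull, neck, hands, ankles and feet. Do not include silent vertebral deformities seen only on images.
3. If the tally is two or higher, scale major fracture risk by 1.3 and hip risk by 1.7, whether or not the spine was involved.
4. Treat a single clinical vertebral fracture as you did hers. Report the rest unchanged, even after one hip fracture.

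Print the original figures too, and call the revised ones approximate, since the factors rest mainly on women and have not been confirmed in independent populations.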